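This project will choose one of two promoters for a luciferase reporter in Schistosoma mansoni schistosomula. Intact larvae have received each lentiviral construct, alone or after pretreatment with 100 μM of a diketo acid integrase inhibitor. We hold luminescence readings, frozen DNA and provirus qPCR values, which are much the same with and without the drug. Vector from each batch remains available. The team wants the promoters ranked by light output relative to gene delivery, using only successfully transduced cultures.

**Eligibility.** No culture will be excluded for failing to respond to the inhibitor. Intact schistosomula can retain an undiminished provirus signal under antiretrovirals, including those needing no activation, despite integration. Requiring inhibition could eliminate every valid culture. We will also avoid subtracting the treated signal as background, since that would leave a denominator near zero and make the ranking meaningless.

**Negative control.** We will repeat the exposures with each DNase-treated batch, alongside a matched dose inactivated for two hours at 65°C. Early and late cDNA, measured at 24–48 hours, must be near background in the inactivated arm.

**Delivery estimate.** Two independent retrotransposon anchor sets will be used for vector-to-host preamplification, followed by vector-specific qPCR. Relative provirus will equal preamplified copies divided by copies in equally diluted, unamplified DNA. Active arms must clearly exceed their heated partners.

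**Integration.** Junction reads must contain the vector end and at least 30 uniquely mapped host bases at mapping quality 30. After removing duplicates and merging sites within 250 bases, we will tabulate separately those joining the terminal CA of the long terminal repeat directly to host DNA. We expect these to be a small minority. Batches that lack them, or whose signal survives heating, will be withheld and investigated for plasmid or unintegrated DNA.

**Ranking.** For qualifying cultures, we will divide background-corrected luminescence per larva by relative provirus. A promoter will be preferred only if it leads across replicates and both anchor sets. This score is comparative, because total signal does not count intact proviruses, and integration does not guarantee expression.

**Exploratory work.** Drug results will be reported separately, since the evidence for insensitivity is sparse and partial inhibition is possible. We will test the same drug and vector stocks in mammalian cells to confirm that they work, without inferring that the drug acts within larvae.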